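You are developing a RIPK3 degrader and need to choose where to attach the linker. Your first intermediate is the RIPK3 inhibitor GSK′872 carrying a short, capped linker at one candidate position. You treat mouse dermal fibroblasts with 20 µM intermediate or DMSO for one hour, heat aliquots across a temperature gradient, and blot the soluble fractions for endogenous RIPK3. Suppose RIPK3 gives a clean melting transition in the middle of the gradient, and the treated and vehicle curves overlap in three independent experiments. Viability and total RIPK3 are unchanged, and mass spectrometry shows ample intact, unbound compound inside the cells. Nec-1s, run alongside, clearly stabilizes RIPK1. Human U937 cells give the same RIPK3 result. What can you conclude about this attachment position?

The curves overlap in three experiments, and the tempting reading is that the linker prevents binding, so you should attach it elsewhere. Before discarding the position, consider how a compound that binds perfectly well might give these same results.

It might never reach the protein, but you found ample intact, unbound compound inside the cells. Toxicity or loss of RIPK3 might distort the curves, but viability and total protein are unchanged. A transition at the edge of the gradient could hide a shift, but yours is clean and central. A peculiarity of mouse RIPK3 is also unlikely, given the result in human cells.

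Nec-1s appears to close the remaining gap, because it shows that your heating, fractionation and blotting can detect stabilization. However, it shows this for a different ligand on a different protein. Nothing here establishes that occupying the inhibitor site of RIPK3 changes the temperature at which RIPK3 becomes insoluble.

Is that a serious doubt or merely a logical one? The assay measures aggregation of the whole protein inside a cell. RIPK3 has a kinase domain, a long tail containing an interaction motif prone to assembly, and associations with chaperones and signalling partners. If those other features govern its loss of solubility, a ligand could bind the kinase domain tightly without moving the curve. Inhibitor binding can also change the conformation and interactions of RIPK3, which might offset any stabilization. Either effect could recur in every replicate and in both species, so reproducibility does not help distinguish it from failed binding.

What is missing is unmodified GSK′872. You are asking whether the linker has abolished a shift, without knowing that the parent produces one.

You therefore cannot yet conclude anything about whether this position tolerates a linker. Keep it as a candidate, and run GSK′872 beside the intermediate under the same conditions. A shift with the parent alone would count against the position, whereas no shift with either would mean that this assay cannot judge it. I am very sure that the present result is inconclusive, and I suspect, with less confidence, that the parent will also leave the curve unchanged.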